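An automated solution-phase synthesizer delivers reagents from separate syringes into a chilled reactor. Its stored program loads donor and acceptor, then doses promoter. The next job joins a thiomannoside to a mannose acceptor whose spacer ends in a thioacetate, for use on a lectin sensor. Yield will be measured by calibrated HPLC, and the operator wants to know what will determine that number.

The usual program exposes both partners to promoter and assumes that only the donor responds. Its flaw is that a sulfur-seeking promoter can probably react with the thioacetate as well, leaving very little product.

Let P, D and A be the concentrations of promoter, donor and acceptor. In a simple model, activation proceeds at k₁PD and acceptor damage at k₂PA. Their ratio, damage to activation, is k₂A/(k₁D). Since P cancels, slower dosing cannot improve it. Damage vanishes, however, if PA is always zero. Promoter must therefore be spent before acceptor arrives.

That condition dictates the program. Cool the donor with sieves in dry dichloromethane to −78 °C. Deliver AgOTf (3 equivalents), then p-toluenesulfenyl chloride (1.0 equivalent, with no surplus). Pause until a sample shows no donor, usually within ten minutes. Deliver acceptor (0.9 equivalent), ramp to −20 °C over an hour, and quench with diisopropylethylamine after it is consumed. Yields can recover to roughly 70%.

The model assumes that the activated donor survives the pause, and the damage pathway is unproven. Verify product mass and thioester retention on a small run.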